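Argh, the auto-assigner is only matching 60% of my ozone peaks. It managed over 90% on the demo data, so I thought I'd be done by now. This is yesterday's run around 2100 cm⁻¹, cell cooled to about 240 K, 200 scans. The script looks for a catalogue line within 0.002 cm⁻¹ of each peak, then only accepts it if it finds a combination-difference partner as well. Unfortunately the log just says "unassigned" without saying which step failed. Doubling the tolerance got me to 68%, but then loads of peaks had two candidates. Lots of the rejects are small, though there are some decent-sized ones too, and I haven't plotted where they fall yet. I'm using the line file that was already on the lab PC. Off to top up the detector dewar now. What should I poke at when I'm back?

My bet is the partner test, since a small peak's partner is easily lost in noise or a blend. Go back to 0.002 cm⁻¹ and rerun with that test off. Then plot the rejects over the spectrum, along with observed minus catalogue position for strong, isolated peaks.

1. If the match rate jumps, suspect missing partners. Require one only when it's predicted to be in range, unblended and above about five times the noise. Check intensities too, because ozone gives plenty of chance matches.
2. If the residuals sit off zero, recalibrate. Just 1 ppm uses up your whole tolerance here.
3. If rejects have no catalogue line nearby, the lab file may omit weak lines, hot bands or isotopologues. Download a fresh HITRAN list, scale it to 240 K and drop undetectable lines, which also thins out double candidates.
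4. If the bigger rejects are roughly 4 cm⁻¹ apart, they're probably carbon monoxide, centred at 2143 cm⁻¹. Overlay water and carbon dioxide as well, then mask the matches. CO in the cell makes a handy calibrant.

Tiny rejects flanking strong peaks are probably sidelobes, which stronger apodisation will suppress. For anything left, compare against a full simulation at your resolution to expose blends. While you're in the script, make it log which test failed.

If strong, clean peaks still fail only the partner test, check that catalogue lines sharing an upper-state label give the same lower-state energy plus wavenumber. It's a long shot, but a wrong upper J would send the script after the wrong partner.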